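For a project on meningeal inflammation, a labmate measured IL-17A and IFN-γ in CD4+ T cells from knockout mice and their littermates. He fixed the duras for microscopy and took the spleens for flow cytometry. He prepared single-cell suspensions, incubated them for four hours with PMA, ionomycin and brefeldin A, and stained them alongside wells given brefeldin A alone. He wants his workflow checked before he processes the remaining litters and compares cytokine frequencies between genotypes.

His workflow is appropriate. Dissociating before stimulation is a concern for mouse dura, where the few available cells reportedly survive better if the membrane is stimulated intact and digested later. His duras went to microscopy, however, and the flow samples are spleens. Those are routinely stimulated in suspension, so he should continue as follows.

1. Press each spleen through a 70 µm strainer into cold medium. Lyse the red cells, wash and count.
2. Plate about one million cells per well in RPMI with 10% serum and 10 mM HEPES. Handle both genotypes in each session so that processing day cannot masquerade as a genotype effect.
3. Add PMA, ionomycin and brefeldin A at the concentrations used for the first litter. Reasonable working values are 20 ng/mL PMA and 1 µg/mL ionomycin, with brefeldin A diluted as the supplier directs. Retain a well with brefeldin A alone for every mouse.
4. Incubate for four hours at 37°C in 5% CO₂.
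5. Wash twice in cold PBS, then apply the viability dye, Fc block and surface antibodies.
6. Fix, permeabilize and stain for IL-17A and IFN-γ. Wash and acquire with consistent instrument settings.
7. Gate live, single CD4+ T cells, and use the unstimulated wells to help place the cytokine gates. Record viability and the number of cells in the parent gate.
8. Calculate each animal's positive fraction and compare genotypes with mice as the replicates. For a fraction p among n cells, the counting standard error is √(p(1−p)/n). A 10% value based on 10,000 cells is therefore uncertain by about 0.3 percentage points from counting alone.

The samples he has already run can stay in the analysis, and the remaining litters should be processed the same way.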